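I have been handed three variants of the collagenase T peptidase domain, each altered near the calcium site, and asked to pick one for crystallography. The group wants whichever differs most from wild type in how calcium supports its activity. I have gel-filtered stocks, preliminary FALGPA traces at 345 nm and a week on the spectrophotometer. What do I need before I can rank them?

My existing traces could simply reflect metal lost during purification. I need to take the metals out and return them, and above all that removal must be reversible.

Phenanthroline tempts me because it leaves calcium alone. But overnight at 10 mM it disables about half the wild-type activity, beyond rescue by zinc, calcium or both. I could end up ranking damage. EDTA permits recovery when both metals return, so I will start there.

Not every lab sees the same behavior, and my variants are untested. I will first pilot both chelators on each protein with all four additions below, checking recovery against its supplemented mock.

For the main run, each protein gets 10 mM EDTA or a mock treatment overnight at 4 °C. I will desalt into 250 mM Tricine, 400 mM NaCl, pH 8.2, with no metals added. Changing that buffer would mean retitrating zinc, which Tricine binds. After diluting to 0.1 mg/ml, I will give stripped and mock samples nothing, 10 µM ZnCl₂, 10 mM CaCl₂ or both for 30 minutes at 4 °C.

Next I will follow 345 nm at 25 °C in matching buffers, using about 10 µg/ml enzyme and 0.03 to 3.5 mM FALGPA, and fit v = Vmax[S]/(Km + [S]). I need independently repeated triplicates, or I might rank noise.

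Stripped wild type should remain noticeably active, gain little from either metal alone and rise around fourfold with both, with Km nearly steady. I will get my lowest baseline from a separate stripped sample assayed in 1 mM EDTA.

Finally, I will divide each Vmax by that protein's mock with both metals, since an unsupplemented reference could exaggerate recovery twofold. Among variants that recover, I will compare the step from zinc alone to zinc plus calcium and pick the one furthest from wild type. That ranking applies only to this domain cleaving this peptide.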